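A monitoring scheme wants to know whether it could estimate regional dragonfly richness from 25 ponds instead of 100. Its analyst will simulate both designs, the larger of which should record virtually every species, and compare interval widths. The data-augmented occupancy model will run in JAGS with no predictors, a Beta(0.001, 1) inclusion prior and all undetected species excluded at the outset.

Expect the worst richness R-hat values from the surveys that miss least. They do not signal too few ponds, and longer runs can retain them.

When R-hat remains over 1.1, run an additional chain with undetected species initially included, keeping burn-in unchanged. Compare richness frequencies across chains, and examine community occupancy and detection separately. Accept the distribution, stating its R-hat, when those parameters converge and every chain strays only briefly from around the observed total. Compare the designs on accepted intervals, and list alongside each design how many were rejected because chains stuck at different values.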